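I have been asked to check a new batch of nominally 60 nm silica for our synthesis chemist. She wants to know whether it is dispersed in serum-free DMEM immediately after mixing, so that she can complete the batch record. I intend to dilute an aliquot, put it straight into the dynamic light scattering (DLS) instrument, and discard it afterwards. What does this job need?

DLS data come from fluctuations in scattered light as particles diffuse through a liquid. Larger objects move more slowly and scatter strongly, so aggregation in the cuvette shows up as a larger hydrodynamic size or a broader distribution.

When would I distrust a good result? I would if someone meant to use it as evidence that particles will be countable on cells. Silica can pass DLS in serum-free medium and still form micrometre-sized clumps on A549 cells, saturating a STED detector. For that job I would use 10% fetal bovine serum and inspect the exposed cells.

Here, though, the aliquot never meets a cell. Her question concerns the suspension at the moment I measure it, which is just what DLS reports. Adding serum would alter the liquid she asked about and contribute scattering of its own.

I will mix the silica into serum-free DMEM, take replicate readings promptly, and compare them with an aliquot in water. The size, polydispersity and time since mixing will go into her batch record.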